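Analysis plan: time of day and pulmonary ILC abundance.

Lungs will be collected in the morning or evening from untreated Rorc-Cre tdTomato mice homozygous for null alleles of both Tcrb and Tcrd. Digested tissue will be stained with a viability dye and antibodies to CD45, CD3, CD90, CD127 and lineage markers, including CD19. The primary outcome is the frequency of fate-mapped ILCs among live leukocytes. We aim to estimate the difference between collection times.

Population definition. A reporter-positive, CD3-negative gate overstates ILCs when the animal has T cells, because fate-mapped αβ T cells with little surface receptor fall inside it. Such animals require an additional CD5 exclusion. Our mice lack both the TCRβ and TCRδ chains and develop neither αβ nor γδ T cells. We will therefore use the conventional gate and the panel as listed.

Measurement. We will select live, single, CD45-positive cells, remove lineage-positive and CD3-positive events, and count tdTomato-positive cells. The reporter boundary will be set on lung from a Cre-negative littermate. An analyst blinded to collection time will apply the gates. Each mouse's frequency will be its gated count divided by its live, single, CD45-positive count, with no adjustment for T cell contamination.

Comparison and reporting. We will report the difference in mean frequency with a 95% confidence interval, showing individual mice and representative plots. Conclusions will apply to this strain and to ILCs with a history of RORγt expression, since current expression is not being measured.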